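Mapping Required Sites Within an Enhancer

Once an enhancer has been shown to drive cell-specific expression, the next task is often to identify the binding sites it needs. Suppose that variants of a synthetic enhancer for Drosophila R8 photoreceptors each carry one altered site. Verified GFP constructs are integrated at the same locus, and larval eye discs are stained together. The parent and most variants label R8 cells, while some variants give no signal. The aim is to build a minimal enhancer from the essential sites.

A site can be called essential only if altering it silences the reporter in cells that are still present. Reading requirements directly from blank discs skips that condition. A variant line may lack R8 cells or specify them abnormally, which neither a common locus nor a bright parent line rules out. The minimal design would then rest on a requirement that was never demonstrated.

Before drawing the map, label about ten stage-matched discs from each blank line for GFP and the endogenous R8 marker Senseless, alongside the parent. Image through the epithelium behind the morphogenetic furrow. A normal Senseless array without GFP supports a requirement for the altered sequence at that stage. When the array is missing as well, record the variant as inconclusive and the site as unresolved. Senseless in antennal sensory precursors provides a staining control, and discs with no signal anywhere call for a fresh stain.

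Retain unresolved sites provisionally in the shortened enhancer while examining a second marker and an independent transformant. Show them separately from required and dispensable sites on the final map.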